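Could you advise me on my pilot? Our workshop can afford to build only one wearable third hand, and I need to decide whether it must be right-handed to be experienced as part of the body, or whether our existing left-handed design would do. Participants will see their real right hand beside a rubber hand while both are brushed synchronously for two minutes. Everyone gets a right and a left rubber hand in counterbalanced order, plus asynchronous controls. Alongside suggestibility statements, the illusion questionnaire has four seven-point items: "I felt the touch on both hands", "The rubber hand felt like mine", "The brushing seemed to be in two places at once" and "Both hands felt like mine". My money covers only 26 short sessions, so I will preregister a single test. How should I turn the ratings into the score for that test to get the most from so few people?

With 26 people, it is tempting to average all four items, because longer scales are usually less noisy. That helps only while the added items measure the same thing, though. Beyond that point, each one can dilute the effect you need, so look at what yours actually ask.

Two concern where the touch was felt. Someone could feel brushing in two places, or agree after seeing two hands brushed, without accepting the rubber hand as part of their body. If those sensations survive with a left hand while ownership does not, averaging would shrink the difference and make your existing design look better than it is.

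“The rubber hand felt like mine” is closer, but a participant could endorse it because the rubber hand had replaced their real one. You are building an additional hand, and only “Both hands felt like mine” asks about owning it while keeping the original. A single seven-point item is coarse, but I would accept that cost to measure the right experience.

Subtracting the asynchronous ratings also sounds like extra rigour. However, it puts four noisy ratings into each score instead of two, and it could remove a real advantage if a right hand feels more like one's own even with mismatched brushing. Your within-person comparison already cancels much of any general tendency to agree, and counterbalancing deals with simple order effects. The asynchronous trials and suggestibility statements remain useful as descriptive checks on whether people experienced an illusion. Two minutes should be enough for most responders, so I would not spend your budget on longer brushing.

For each person, take the rating of “Both hands felt like mine” after synchronous brushing with the right rubber hand and subtract the same rating for the left. Preregister one paired t-test on those ratings and report the confidence interval. I am fairly confident this score best serves your decision. Just do not read a nonsignificant result as showing that the left hand will do, since 26 people could easily miss a moderate difference. Decide beforehand what loss you could tolerate, and keep the existing design only if the interval excludes a larger one and the left hand is itself rated as owned.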